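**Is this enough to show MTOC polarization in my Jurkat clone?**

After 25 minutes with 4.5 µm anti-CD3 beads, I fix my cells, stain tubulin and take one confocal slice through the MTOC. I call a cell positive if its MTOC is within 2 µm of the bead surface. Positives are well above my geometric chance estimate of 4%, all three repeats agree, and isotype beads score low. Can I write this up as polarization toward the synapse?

**Best answer:** Not yet, because your 4% assumes that the bead is outside. Jurkats can be efficient at engulfing these beads. For one lying just inside a 10–12 µm cell, rough geometry that ignores the nucleus puts chance proximity at 20–40%. Repeats would share that bias, and isotype beads may simply be taken up less.

Discarding a few obviously internal beads won't fix this. One slice misses others, and if uptake is widespread, the leftover cells may be atypical.

Repeat the experiment on a flat stimulus. Give cells 1 µg/ml mouse anti-CD3 on ice for 20 minutes, then 15 minutes at 37°C on glass coated with anti-mouse IgG. Fix, and use phalloidin plus rabbit anti-tubulin, since an anti-mouse secondary would detect your anti-CD3. In stacks from random fields, score at least 70 cells per condition, requiring a centered MTOC at the glass in both side views.

The evidence for Jurkat uptake is qualitative, so check your clone using stacks with a cortical actin stain. Until then, claim only proximity and name engulfment as a possible cause. Primary T cells would need that check too.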